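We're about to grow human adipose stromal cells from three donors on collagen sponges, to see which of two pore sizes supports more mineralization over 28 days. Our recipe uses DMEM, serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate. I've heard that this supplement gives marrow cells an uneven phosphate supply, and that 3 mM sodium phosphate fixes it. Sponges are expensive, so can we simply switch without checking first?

No, run a small comparison first. In human marrow monolayers, phosphate from β-glycerophosphate does collapse at each feed and rebuild at a rate that depends on donor and differentiation. Sodium phosphate keeps it steadier. Either source at 3 mM gives bone-like mineral there, whereas 10 mM gives more mineral with a low calcium-to-phosphate ratio, for which spontaneous precipitation is the leading explanation. Similar behavior is reasonable to expect in your system, but you have changed both cells and support, and even marrow results vary from lab to lab.

1. Combine dibasic and monobasic sodium phosphate solutions to reach pH 7.4. A 3 mM addition brings DMEM with 1 mM phosphate to 4 mM.
2. Prepare four versions of your induction medium, with no added phosphate, 3 mM sodium phosphate, 3 mM β-glycerophosphate or 10 mM β-glycerophosphate.
3. Test each on sponges seeded from at least two donors, and on unseeded sponges of both pore sizes. Use one serum batch and feed twice weekly.
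4. Measure free phosphate just before and after feeds, both early and late in culture.
5. At day 28, fix for 30 minutes in 4% paraformaldehyde in Tris-buffered saline and wash twice in that saline, making sure the sponges drain well. Extract in 1 M hydrochloric acid for 48 hours at 37 °C.
6. Assay both ions colorimetrically and divide moles of calcium by moles of phosphate. Treat a value well under 1.63 as a warning, even with strong staining. Non-mineral ions count toward it, so use X-ray diffraction to identify the phase.

Adjust the sodium phosphate dose if you get no mineral, a low ratio or deposits on unseeded sponges. Commit the rest of your sponges only when a dose gives steady phosphate and bone-like mineral that requires cells.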